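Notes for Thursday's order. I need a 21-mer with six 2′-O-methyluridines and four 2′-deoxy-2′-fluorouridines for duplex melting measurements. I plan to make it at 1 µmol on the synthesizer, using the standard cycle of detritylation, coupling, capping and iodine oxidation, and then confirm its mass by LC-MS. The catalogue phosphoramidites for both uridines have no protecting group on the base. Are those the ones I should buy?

I do know one setting where these two uridines need attention at the base. If I oxidized the 5′-hydroxyl to an aldehyde and used CBr₄/PPh₃, the unprotected compounds would give almost no dibromo-olefin, and I would choose the N3-benzoyl route instead.

Here, though, I'm doing routine solid-phase synthesis. The iodine step oxidizes phosphorus, and no 5′-aldehyde or olefination is involved. Unprotected uracil is the right choice for this chemistry. I'll order both catalogue amidites and run the usual cycle with the supplier's recommended coupling times.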